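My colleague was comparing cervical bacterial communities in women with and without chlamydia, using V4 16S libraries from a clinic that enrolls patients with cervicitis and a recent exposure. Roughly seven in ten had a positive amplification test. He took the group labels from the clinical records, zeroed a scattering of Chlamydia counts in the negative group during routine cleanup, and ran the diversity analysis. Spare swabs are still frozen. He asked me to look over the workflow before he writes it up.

Restore the zeroed counts, and test those women's spare cervical swabs by replicate Chlamydia trachomatis qPCR, using fresh extractions. Most of them may well be infected.

The cleanup assumes that sequencing cannot find what a more sensitive assay missed. However, the clinic tested another swab, which may have collected almost nothing from a light infection. With prevalence p, clinical sensitivity Se and specificity Sp, the infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking 0.70, 0.95 and nearly 1 gives about one control in ten. If the share with reads is similar, diagnostic misses are enough to explain it, and zeroing the counts merely hides cases in the comparison group.

The expectation that most will confirm rests on little evidence, so he should also run blanks and swabs from women negative by both methods. Similar positivity there would undermine the confirmation. He should check, too, whether the reads cluster beside heavily infected samples.

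He should then move confirmed women into the infected group and repeat the diversity analysis, reporting the original labels as a sensitivity analysis.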